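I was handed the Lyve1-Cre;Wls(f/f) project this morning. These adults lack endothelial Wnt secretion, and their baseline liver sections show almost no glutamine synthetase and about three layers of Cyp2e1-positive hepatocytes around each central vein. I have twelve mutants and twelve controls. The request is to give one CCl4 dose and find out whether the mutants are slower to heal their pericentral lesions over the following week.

I may have no lesions to follow. Deleting endothelial Wls beforehand can prevent detectable injury despite residual Cyp2e1. The evidence is thin, and other zonation mutants show reduced or unchanged injury, so staining cannot settle this. I will pilot both genotypes, checking necrosis and ALT/AST on day 2, plus an earlier bleed.

For healing, I need Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, all given CCl4 first and three daily tamoxifen doses afterwards. I will compare recovery only once day 2 enzymes and supporting histology show similar initial damage.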